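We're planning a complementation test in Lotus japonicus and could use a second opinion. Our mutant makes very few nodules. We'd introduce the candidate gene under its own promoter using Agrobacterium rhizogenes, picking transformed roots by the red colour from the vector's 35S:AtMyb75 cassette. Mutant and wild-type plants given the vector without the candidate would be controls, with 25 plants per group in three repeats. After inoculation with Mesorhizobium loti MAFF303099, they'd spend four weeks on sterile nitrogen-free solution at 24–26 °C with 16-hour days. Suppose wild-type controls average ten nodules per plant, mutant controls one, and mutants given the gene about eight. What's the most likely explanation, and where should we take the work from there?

AtMyb75 redirects flavonoid metabolism, and flavonoids take part in signalling to rhizobia, so the marker could conceivably affect nodulation. However, all three groups carry it, the wild type still nodulates, and the mutant controls remain defective. It therefore can't account for a rise from one nodule to eight.

The likeliest explanation is that the candidate complements the mutation. Eight versus ten is convincing rescue for hairy roots, where expression varies among independent insertions. Next, confirm the lesion in the mutant gene, and check that the rescued nodules fix nitrogen by acetylene reduction. Then examine an independent allele, such as a LORE1 insertion, and use labelled rhizobia to find which stage of infection needs the gene.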